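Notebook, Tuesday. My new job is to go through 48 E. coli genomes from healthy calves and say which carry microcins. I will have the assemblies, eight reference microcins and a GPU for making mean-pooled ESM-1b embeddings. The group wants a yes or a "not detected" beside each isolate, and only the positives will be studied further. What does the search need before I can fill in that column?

The negatives are the costly calls, since nobody will revisit them. That makes the distance my main decision. I would normally type "cosine", but it can bury a real microcin below fifth place in a whole genome, and cycling through my other references won't necessarily rescue it. Losing vector length might be why, though nobody knows.

I'll use Manhattan distance, adding up |qᵢ − xᵢ| over all coordinates of query q and candidate x, with the smallest total first. The averaged vectors stay unnormalized. I'll take every reading frame of 30–150 residues from all six frames, because the annotation may omit microcins, and run all eight queries. Plenty of close hits will be irrelevant, so I'll look for a double-glycine-type leader and a nearby exporter.

I expect to recover roughly nine targets in ten, but results aren't consistent across labs, so I need my own check. I'll put complete genomes of known carriers through the identical script, remove self-matches, and record ranks under Manhattan, Euclidean and cosine distance. If all three lose the known genes, I'll leave the column blank and examine extraction and embedding. If Manhattan keeps them in the top five, I'll start on the calves.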